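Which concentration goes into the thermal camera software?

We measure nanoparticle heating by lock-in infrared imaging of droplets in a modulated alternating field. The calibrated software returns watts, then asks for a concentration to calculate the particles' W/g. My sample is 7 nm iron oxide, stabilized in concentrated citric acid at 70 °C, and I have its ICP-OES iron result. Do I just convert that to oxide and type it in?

Enter the magnetic oxide concentration instead. Hot citric acid can turn around half the iron into complexes and tiny fragments that register in ICP but scarcely warm your droplet.

Measure a frozen aliquot of the finished fluid up to about 5 T, subtract water and holder, and extrapolate the high-field line to zero field. Divide this spontaneous moment by the aliquot volume and the cores' specific magnetization, about 50 A·m²/kg at your size. SI inputs give c in mg/mL. Use ICP as a check: 0.70c over total iron concentration should approach one for a citrate-free control.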